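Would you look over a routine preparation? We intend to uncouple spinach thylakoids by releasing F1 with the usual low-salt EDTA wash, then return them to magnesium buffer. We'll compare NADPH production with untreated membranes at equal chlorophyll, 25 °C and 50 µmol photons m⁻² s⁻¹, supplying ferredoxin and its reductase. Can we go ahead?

Whenever a wash frees one surface protein, I check what else it might free, since delicate associations often fail during preparation. Even a gel filtration column can part two oppositely charged proteins, through salt screening and dilution.

With cyanobacterial thylakoids, your plan would have that problem. EDTA detaches their phycobilisome antennae with F1, and at your light level a potential doubling shrinks to about 35% unless they are added back.

That requires an antenna attached to the outside of the membrane. Spinach has no phycobilisomes, and its chlorophyll-binding antennae are embedded in the bilayer, where EDTA won't extract them. So run it as written, with no antenna reconstitution. Strip, return the membranes to magnesium, match chlorophyll, and follow absorbance at 340 nm against a dark control.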